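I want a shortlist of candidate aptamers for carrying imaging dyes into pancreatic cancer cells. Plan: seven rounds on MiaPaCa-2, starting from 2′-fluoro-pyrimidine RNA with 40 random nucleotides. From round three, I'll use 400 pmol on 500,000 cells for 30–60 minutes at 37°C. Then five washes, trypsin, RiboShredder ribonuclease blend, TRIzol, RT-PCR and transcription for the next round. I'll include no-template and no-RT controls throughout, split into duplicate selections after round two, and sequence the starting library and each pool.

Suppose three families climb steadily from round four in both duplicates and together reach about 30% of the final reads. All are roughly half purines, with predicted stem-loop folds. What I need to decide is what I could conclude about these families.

An input of 400 pmol is about 2.4 × 10¹⁴ molecules, or roughly 5 × 10⁸ per cell. Even an abundant surface protein offers only around a million sites per cell, so RNA is in large excess and only a small fraction can be taken up. What matters is whether RNA left outside could rival that fraction.

One possibility is that the families simply resist digestion. The 2′-fluoro groups block cleavage at pyrimidines by RNase A-type enzymes, but each variable region still has about 20 unmodified purines, with more in the flanks. A broad ribonuclease blend should attack exposed purine sites, and one cut between the primer sites prevents amplification. Ordinary stem-loops are unlikely to protect them all. An external survivor must also stay attached through five washes and trypsin. Strong purine depletion would have suggested selection for resistance, but these families show none, making protection inside cells the likelier explanation.

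Amplification advantages could also contribute, and would recur in duplicates that share their first two rounds. However, washing and digestion probably discriminate by orders of magnitude, whereas copying differences between full-length sequences are more likely a fewfold per round at most. Such bias could reorder the winners more easily than create them.

The real limit is selectivity. With no counterselection, a sequence entering through a common, abundant surface protein would do at least as well as one recognizing a cancer marker.

The three families are therefore a sound shortlist of reproducibly enriched candidates that probably enter MiaPaCa-2 cells. Their 30% share does not establish affinity, escape from endosomes or specificity for pancreatic cancer. The next step is to test dye-labelled representatives against a scrambled control, comparing uptake at 37°C and 4°C by confocal imaging and including non-malignant and unrelated cells.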